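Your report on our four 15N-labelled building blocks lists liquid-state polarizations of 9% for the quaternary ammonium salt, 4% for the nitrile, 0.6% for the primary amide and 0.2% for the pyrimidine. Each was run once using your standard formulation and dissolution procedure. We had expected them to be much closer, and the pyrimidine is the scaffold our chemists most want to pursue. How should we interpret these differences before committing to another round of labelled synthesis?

I wouldn't drop the pyrimidine yet. These numbers show how much polarization survived one procedure, and the spread most likely reflects relaxation during dissolution and transfer. Single runs make the ranking provisional, although ordinary scatter won't explain a 45-fold gap.

The order is chemically sensible. Quaternary ammonium nitrogen relaxes slowly because it is nearly symmetric and has no attached proton. Nitriles also lack that proton, whereas a primary amide has two. Pyrimidine nitrogens have exposed lone pairs, so proton exchange and contact with radicals or trace metals can relax them quickly, especially at low field. Poor solubility or crystallization in the standard formulation is the other main possibility.

Before making more, I would repeat the pyrimidine in duplicate with existing material, recording solid-state buildup and liquid-state T1, with the ammonium salt as a control. A weak solid signal calls for a better glass, such as DMSO and water, and a microwave sweep. A strong one calls for a dissolution pH series from neutral to 13, stability permitting, in ordinary water with 0.1 mM EDTA. Nicotinamide's ring nitrogen can need pH 12 to 13 to survive transfer, far above its pKa. That varies between labs and may not apply to pyrimidine, so choose by the signal that survives. Follow with radical removal and fast transfer in a magnetic carrier. D2O should help the amide, but don't count on it for the ring.

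Commit if you recover a few percent with a lifetime that suits your application, after any neutralization it needs. Otherwise, consider deuterating next to the nitrogen, labelling a nitrile substituent, or trying SABRE, which suits many unhindered nitrogen heterocycles.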